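Is a contest fair just because everyone gets the same conditions? Consider programs that find genes. They learn from known genes, supplied with some surrounding DNA. The customary long stretch makes one program noticeably worse at finding exons, while another barely changes. Nobody knows why. The gap between contestants thus partly reflects a setting that somebody inherited.

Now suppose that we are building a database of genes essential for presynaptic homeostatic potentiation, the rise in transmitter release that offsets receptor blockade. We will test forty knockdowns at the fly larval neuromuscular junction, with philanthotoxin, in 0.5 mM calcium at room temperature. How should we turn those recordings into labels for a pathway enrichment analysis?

Again we have many contestants and one setting. Read genotypes for programs, and calcium for the length of surrounding DNA. Any knockdown that compensates only in higher calcium will be labelled essential, and if several share a pathway, our statistics will dignify the mistake.

The analogy can't tell us which way to move calcium. That comes from the synapse itself, where potentiation can be entirely absent at 0.3–0.5 mM yet present at 1.5 mM. A muscle-only knockdown with normal baseline release is no exception. So before labelling, retest hits and controls at 1.5 mM, with and without toxin, under voltage clamp and at fixed magnesium. For those that recover, induce in low calcium and record immediately in high. Label full compensation after that switch "calcium-sensitive expression", and failure throughout "required across the tested range".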